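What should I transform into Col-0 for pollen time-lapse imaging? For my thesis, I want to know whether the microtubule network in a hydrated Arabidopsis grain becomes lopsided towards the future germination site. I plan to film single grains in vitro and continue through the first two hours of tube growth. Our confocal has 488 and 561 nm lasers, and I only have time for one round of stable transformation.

The usual choice is fluorescent tubulin, but in Arabidopsis grains it gives mostly haze or faint signal where antibodies show filaments. That holds even for pollen-expressed TUA1, TUB1, TUB4 and TUB9 under their own promoters in their own mutants. mScarlet-TUB4 and mScarlet-TUB9 do label tubes, but that is too late for your question. LAT52-driven mCherry-EB1 fusions won't rescue you either, since EB1a and EB1b stay cytoplasmic and EB1c goes to the vegetative nucleus.

Here is what I would do.

1. Build LAT52::mCherry-MBD, with mCherry at the N-terminus of the MAP4 microtubule-binding domain. It labels microtubules in both grains and tubes.
2. Keep two or three independent lines and make them homozygous. One with moderate fluorescence will do the job.
3. Look at grains hydrated for 10 to 30 minutes and tubes grown for 2 hours. Labs don't all get the same results with these markers, so include any tubulin or EB1 lines you can borrow.
4. At each stage, apply 1.5 μM oryzalin for 15 minutes, with a DMSO control alongside. Accept only filaments or comets that go in the drug and stay in the control.
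5. Compare your chosen line with wild type for germination, tube growth rate and fertility, and compare its pattern with anti-β-tubulin staining.
6. Start scoring after hydration. Don't discard a line because its dry grains look diffuse, or because the first signal around the vegetative nucleus and sperm cells is very faint. Both are expected. A central cage-like mesh appears before germination, and that is the structure whose symmetry you should measure. Tubes then show long shank bundles and short subapical microtubules.

A borrowed line that passes step 4 at both stages is fine to use. Otherwise, spend your one transformation on LAT52::mCherry-MBD.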